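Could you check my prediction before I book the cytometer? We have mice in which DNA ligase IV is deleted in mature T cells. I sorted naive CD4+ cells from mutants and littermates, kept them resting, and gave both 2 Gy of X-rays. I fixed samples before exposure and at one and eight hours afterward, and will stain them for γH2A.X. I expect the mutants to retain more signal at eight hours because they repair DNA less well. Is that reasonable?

A hasty answer borrowed from Apex1 knockouts would predict dimmer mutants, which is the wrong direction here. That reversal arises in proliferating T cells, where healthy cells stain strongly and Apex1 loss lowers γH2A.X despite more abasic sites and apoptosis, plausibly through reduced cutting and cycling. Even there, labs report mixed results, so anyone relying on it should check with a direct lesion assay.

Your missing enzyme seals double-strand breaks. The X-rays create those breaks in both genotypes, and unsealed breaks keep signaling. Your prediction stands, so run the usual comparison.

1. Gate on intact single cells and exclude those positive for cleaved caspase-3, because apoptotic DNA fragmentation also produces γH2A.X.
2. For each mouse, subtract the unirradiated median intensity from both later values.
3. Confirm that both genotypes respond at one hour.
4. Divide the corrected eight-hour value by the corrected one-hour value, and compare genotypes using mice as replicates.

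Expect a larger remaining fraction in the mutants, and read it as slower break repair.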